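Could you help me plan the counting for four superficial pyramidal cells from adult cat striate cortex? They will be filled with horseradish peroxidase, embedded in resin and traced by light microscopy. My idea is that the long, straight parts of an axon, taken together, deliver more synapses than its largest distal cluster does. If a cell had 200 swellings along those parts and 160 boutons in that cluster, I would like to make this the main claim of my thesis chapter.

Those counts would probably point the other way once converted to synapses. In these cells almost all cluster boutons are synaptic, but you should expect only about half the swellings on the straight linking parts to be. The others are bulges that house mitochondria and have no vesicles. Your light microscope will show both without resolving the synapses, so comparing raw counts favours your hypothesis. Here is how to proceed.

First, trace every axon at 100×, keeping one tally for each cluster and another for the links. Map the swellings so that you can find them again, and include the very small ones. It may be size rather than position that predicts a synapse, so dropping them and also halving the count risks discounting twice.

Second, and most important, repeat the comparison with cluster boutons weighted at about 1 and linking swellings at 0.4 through 1. Your example becomes 80 to 200 linking synapses against about 160 in the cluster. The links win only if more than 80% of their swellings are synaptic.

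Third, for any cell whose ranking stays the same throughout, report the range and stop there.

Fourth, for a cell whose ranking reverses, as this one's would, take samples from both the cluster and the links. Re-section them at 60 nm, follow each mapped swelling by serial electron microscopy, and score it for vesicles and a postsynaptic density. This clears the false counts from the stretches you sample.

Fifth, tabulate the scores by swelling size, cell and myelination, since one pooled fraction may conceal differences, and redo each cell's comparison with its own values.

For the cell you describe, schedule the electron microscopy before drafting the claim. Expect roughly 100 linking synapses against 160, and with that result write that the largest distal cluster delivers more than the straight parts combined.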